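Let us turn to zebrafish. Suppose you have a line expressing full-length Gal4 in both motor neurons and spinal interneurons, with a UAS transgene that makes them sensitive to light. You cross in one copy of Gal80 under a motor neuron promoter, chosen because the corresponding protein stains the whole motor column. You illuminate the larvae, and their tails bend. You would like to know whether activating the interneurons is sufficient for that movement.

Most of you would erase the motor column from the diagram and credit the interneurons. But the stain tells you only where Gal80 might be made. Gal80 has to bind Gal4 to inhibit it, and a strongly driven cell may have more Gal4 than it can cover.

Flies offer a useful warning. With DvPdf-GAL4, one copy of Cry-GAL80 silences two CRY-positive evening neurons per hemisphere, yet spares the small PDF neurons, which also contain CRY. Too little repressor is the likely reason, though that has not been measured. Whether your fish behave similarly is something you must check.

So first note which motor neurons are brightest without Gal80, because those are your likeliest escapers. Then image a UAS reporter in your experimental genotype, beside siblings lacking Gal80, with a motor neuron co-stain. Follow the axons out to the muscle as well as counting cell bodies. If motor axons remain labelled, add a second Gal80 copy and look again. While they remain, direct motor neuron activation could explain your tail bend.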